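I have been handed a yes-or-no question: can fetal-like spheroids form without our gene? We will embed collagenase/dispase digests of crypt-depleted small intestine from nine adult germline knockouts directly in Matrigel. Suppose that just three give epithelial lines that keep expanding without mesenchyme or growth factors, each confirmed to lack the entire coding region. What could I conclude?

Escape from deletion would be the standard objection, but the lines themselves will be verified as null.

I notice that the cells are enclosed without first meeting a surface. Spreading may be what rouses resting cells, and, whatever the mechanism, these digests yield from only about one mouse in three unless they attach on set gel before being covered. Some of our six blanks could well arise that way.

To mislead me, though, that loss would have to enter my argument, as it would if I were estimating frequency. It can hide a capable culture, but cannot create one, and my answer rests entirely on the lines that grow.

The domes can go ahead unchanged. Given that outcome, I would document the three lines and report that the gene is not essential for spheroid formation, making no claim about efficiency.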